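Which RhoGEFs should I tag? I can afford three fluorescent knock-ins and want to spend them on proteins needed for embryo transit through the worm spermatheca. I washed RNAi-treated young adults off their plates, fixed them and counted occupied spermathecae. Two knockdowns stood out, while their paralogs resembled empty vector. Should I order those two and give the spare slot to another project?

Hold that slot until you have filmed the paralogs. A knockdown can have normal occupancy in crawling worms yet fail most transits under immobilization, possibly because body movement helps push embryos out. Evidence is limited to one gene, so check yours directly. Immobilize live young adults on agarose with polystyrene beads, record the first ovulation until exit or for 30 minutes, and compare failures and timings with identically mounted controls. Unfinished transits count as failures. Advance your two hits now, but reject a paralog only if its movies also look normal.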